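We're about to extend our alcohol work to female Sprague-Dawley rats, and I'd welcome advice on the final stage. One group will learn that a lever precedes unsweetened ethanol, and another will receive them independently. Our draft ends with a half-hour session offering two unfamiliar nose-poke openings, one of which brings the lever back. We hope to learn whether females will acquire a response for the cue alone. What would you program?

The biggest change I'd make is to repeat that session daily, about four times. In Long-Evans males, a first test can overlook the value of an ethanol cue, and briefly habituating them to the openings is no guarantee against this. Their preference is seen on only some later days, and only in sign-trackers, those that engage the lever during conditioning. Whether your sex and strain follow suit is unsettled. Reports also differ by laboratory, with a single test commonly enough for food cues, so begin with this schedule and let your first cohort check it.

Classify sign-trackers from the training data. Install the lever in place of the fluid port, flanked by the openings, and withhold ethanol from both groups. Reward the first three active pokes with 2.5 seconds of lever apiece, then move to variable-ratio 2. Leave the other opening without effect. Start the half hour at the first active poke, and remove any rat that hasn't made one within an hour.

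Plot active minus inactive pokes for every session and group, with confidence intervals, and again for sign-trackers. Specify corrected group comparisons in advance, and run them once all four sessions are in.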